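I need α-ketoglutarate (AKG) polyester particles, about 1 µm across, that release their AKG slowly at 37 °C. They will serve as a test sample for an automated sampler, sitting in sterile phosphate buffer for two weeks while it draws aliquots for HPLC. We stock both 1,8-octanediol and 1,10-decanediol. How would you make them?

Slowing release by changing a building block also changes what the material sheds, and that can matter greatly when something living takes it up. In pre-osteoblasts, decanediol particles suppress differentiation whereas octanediol particles encourage it, probably in part because decanediol is more toxic. For those cultures, tolerability should decide.

That reversal requires cells, however, and your particles will meet only buffer and an instrument. You can follow the ordinary rule that a more hydrophobic polyester should hydrolyse more slowly. Use decanediol, melt-condensed with equimolar AKG under vacuum. Homogenize 50 mg of purified polymer in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol, evaporate the solvent, wash the particles and start sampling.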